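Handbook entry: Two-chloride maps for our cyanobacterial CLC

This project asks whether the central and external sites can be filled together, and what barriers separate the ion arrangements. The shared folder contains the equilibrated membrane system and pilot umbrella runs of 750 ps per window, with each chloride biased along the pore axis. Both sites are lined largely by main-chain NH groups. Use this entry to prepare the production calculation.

Make one ion map per rotamer of any slow side chain whose backbone lines the sites. Left free in short windows, such a side chain can hide a stable state without ever contacting chloride.

1. **Find the torsion in the pilot runs.** Plot all lining residues' side-chain torsions by window, looking for infrequent jumps or changes with loading. Include χ1 of the phenylalanine equivalent to F357 of CLC-ec1. Ion histograms can overlap perfectly while these angles remain unequilibrated. Leave alone any that jump many times per window.

2. **Run the full grid once per rotamer.** Keep the dihedral restraint identical across the grid and just firm enough to hold the basin. Space each ion's windows by 0.5 Å at 20 kcal/mol/Å². Merely starting from the crystal rotamer fails because moving the ions changes its stability.

3. **Give each grid its own WHAM run.** Pooling would mix the rotamers in arbitrary proportions.

4. **Scan the torsion at fixed occupancy.** Cover empty, central-only, external-only and doubly filled sites to learn which rotamer each prefers. Use 10° steps at 20 kcal/mol/rad², increasing the stiffness if barrier regions stay empty. Launch from each rotamer, since differing answers expose poor convergence.

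5. **Compare scans and maps.** A rotamer that stabilizes an occupancy should be favored by it. A mismatch means that something needs more sampling or correction.

6. **Name the rotamer on every figure.** The maps share no energy zero. To merge them, use W(z) = −kT ln Σₛ pₛ exp{−[Wₛ(z) − Wₛ(z₀)]/kT}. Here Wₛ is map s with the within-basin restraint bias removed, and pₛ is that rotamer's population with the ions at reference positions z₀.

Support for these settings is limited to one protein and force field. The merging formula is standard but untested here, so check important conclusions by adding the torsion as a third biased coordinate.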